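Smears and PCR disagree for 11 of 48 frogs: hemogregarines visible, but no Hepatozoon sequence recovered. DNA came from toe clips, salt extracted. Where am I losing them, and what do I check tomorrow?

My best bet is that you're losing them at the toe clip, which is mostly skin and bone, so a light blood infection contributes very little template. Next come inhibitors or excess host DNA in the salt extracts, then primer mismatch, since frogs also carry parasites such as Dactylosoma and Lankesterella that can pass for Hepatozoon on a smear.

Tomorrow, I'd work through these checks.

1. Sort the 11 by how they failed. No band suggests template, inhibition or primers. A band with a messy read suggests mixed products, so gel purify it, or clone it if the products are the same size. BLAST any clean reads, because another genus may be what you saw, while frog sequence calls for more specific primers. A clean Lankesterella read doesn't exclude Hepatozoon, though, since HepF300/HepR900 can favor Lankesterella and its relatives in mixed infections. That applies to reptiles and is less certain in frogs, so check any such samples with hemogregarine-specific primers, such as HEMO1/HEMO2.

2. Compare parasites per 10,000 red cells in the failures and successes. If the failures are the lightest infections, too little template is likely. Heavy infections that fail point to the extract or primers.

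3. Run the 11 neat and at 1:10 with about 0.4 µg/µL BSA, alongside a frog 16S PCR. Also spike a little known positive DNA into a separate tube of each neat extract. Rescue by dilution or a failed spike indicates inhibition, so reprecipitate and wash twice in 70% ethanol, or use a column. If the spike works but frog 16S fails, extract again.

4. If both controls work, run triplicates for 40 cycles and try a second primer pair, such as HepF300/HepR900 or HEMO1/HEMO2. Sporadic positives indicate scarce template, while consistent success with only the new pair suggests mismatch or a competing template.

If they stay negative, use a spare smear. Photograph the parasites, scrape the film into lysis buffer with proteinase K, column extract and elute in about 30 µL. Unstained slides are best, although Giemsa-stained ones often work with short amplicons.

Keep all 11 scored as hemogregarine positive, genus unconfirmed. Next time, save a drop of blood in ethanol or on an FTA card when you make the smear.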